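Have you ever wondered how much a detector knows about where its photons came from?

Plant physiologists freeze leaves to measure energy passing from photosystem II to photosystem I. Unfortunately, the first emits a spectral tail right across the band of the second. Light that was never transferred gets counted as though it had been.

Immunologists can be misled by trans-Ned 19, an inhibitor whose fluorescence lifts reporter-negative cells over a cytometer's GFP threshold. The false positives are reproducible and increase with dose, just as a real response would.

Neither detector can tell the intended emitter from its neighbour, which brings me to your proposal.

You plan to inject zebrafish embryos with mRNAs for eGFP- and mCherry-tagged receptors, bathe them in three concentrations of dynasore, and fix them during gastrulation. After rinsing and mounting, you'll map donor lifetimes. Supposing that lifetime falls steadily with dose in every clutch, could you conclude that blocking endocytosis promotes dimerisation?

Your signal would be tracking the amount of an added chemical, as the false positives do, and extra light could pose as energy transfer, as in the leaf. In fixed cultured cells, dynasore's own broad fluorescence can persist after rinsing and cut apparent eGFP lifetime from about 2.0 to 0.7 ns. I can only suspect this in embryos, but it could produce your whole trend without one extra dimer.

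Dose-matched controls solve the cytometry problem, but won't reliably correct yours, because the drug's photon share depends on each embryo's expression. First mount uninjected embryos, donor-only embryos and embryo-free blanks at every dose, including vehicle. If the drug adds appreciable light or shortens donor-only lifetime, try dominant-negative dynamin. Measure acceptor anisotropy too: it should decrease with real FRET, whereas an increase would point to the drug.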